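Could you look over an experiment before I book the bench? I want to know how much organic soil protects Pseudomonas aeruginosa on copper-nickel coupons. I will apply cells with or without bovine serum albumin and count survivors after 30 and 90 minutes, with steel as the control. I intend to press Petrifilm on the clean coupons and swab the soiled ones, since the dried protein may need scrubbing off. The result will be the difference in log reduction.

Your soiled coupons would all be swabbed and your clean ones all pressed, so the effect of albumin could not be separated from the effect of sampling. On copper-nickel, some P. aeruginosa strains give film counts typically several hundred times their swab counts. That could hide real protection, or even make soil seem to help the copper. Showing that the samplers agree on steel would not rescue the design, since they nearly do so at high counts despite the gap on copper.

1. Choose your main method now. Neither is known to be closer to true survival, and swabbing is reasonable if you want to scrub.

2. Prepare clean and soiled inocula from one culture, at the same cell density.

3. Spread 100 µL on separate 20 cm² areas of alloy and steel, with replicates for each soil condition and time. Prepare a second full set for films, to show whether your conclusion depends on the sampler.

4. Sample both sets at 30 and 90 minutes, using each area once.

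5. For each method, time and soil condition, calculate R = log10(steel count/alloy count). Protection is R(clean) − R(soiled), with both terms from the same method. Report zeros as below detection, and treat the resulting reductions as bounds.

6. Do not fill missing values by converting from the other method. A factor measured at 30 minutes could be wrong by orders of magnitude at 90.

7. If you later want to use either sampler freely, check each condition first. Use an inoculum giving dozens of colonies per film, at least three alloy areas per method, and similarly countable steel controls. Press one set, swab the other, and plate all the swab liquid on Petrifilm at once. Resolve any disagreement on steel first. Matching alloy counts permit either method for that product, inoculum and time only.

For this run, make swabbing your main method for clean and soiled coupons alike, and report the film estimate of protection separately.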